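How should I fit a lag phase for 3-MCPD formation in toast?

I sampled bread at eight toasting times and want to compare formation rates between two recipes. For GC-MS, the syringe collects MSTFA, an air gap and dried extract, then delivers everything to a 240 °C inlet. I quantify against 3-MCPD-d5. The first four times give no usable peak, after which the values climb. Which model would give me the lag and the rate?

Best answer: Most people would enter zeros and fit a delayed curve, but that can turn a detection limit into a lag. Your injection may be wasting signal. The reagent has to react in the liner, and because MSTFA boils at roughly 130 °C, it probably clears out too quickly at 240 °C. The d5 ratio conceals this.

Before modeling, lower the inlet to 100 °C and allow 60 seconds splitless, with a high-boiling keeper and deactivated retention gap. Not every lab finds a benefit, so bracket that temperature with about four replicates per setting, judging raw areas and repeatability.

Compare against an equal amount of standard heated 1:1 with MSTFA in a closed vial for an hour at 70 °C. Getting around a third of that signal is reasonable. A programmed rise from 60 to 250 °C at 2 °C/s, with 120 seconds splitless, may bring you near half.

Then recalibrate, check blanks and low bread spikes, and reanalyze the series. Treat remaining nondetects as below the limit, and fit a lag only if the data still require one.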